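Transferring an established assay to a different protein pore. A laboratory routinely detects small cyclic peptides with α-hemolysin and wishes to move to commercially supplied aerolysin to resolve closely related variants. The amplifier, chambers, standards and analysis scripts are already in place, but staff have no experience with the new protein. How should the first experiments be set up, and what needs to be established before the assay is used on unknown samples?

Begin with one familiar standard on single wild-type pores. Check whether the product is proaerolysin, which needs trypsin activation, and handle it as a toxin. Add nanogram amounts to the grounded side of a DPhPC bilayer, expecting roughly 50 pA at 100 mV in 1 M KCl, pH 7.5.

Record blanks to recognise gating, then titrate from about 10 nM peptide, reaching 1 to 10 µM only if needed, at 40 to 160 mV in both polarities. Try 4 M KCl if capture is poor, starting low again. In that salt, microcystins need only 25 to 50 nM, and excess can cause lingering two-level blockades. If events step or stick, dilute and try a higher voltage. Aerolysin is narrower than α-hemolysin, so confirm that every variant gives events, and retune the detection thresholds.

Before running unknowns, establish separation on at least three pores, a calibration for each variant, detection limits, carryover and spike recovery in the real matrix. Finish with blinded mixtures checked by LC-MS.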